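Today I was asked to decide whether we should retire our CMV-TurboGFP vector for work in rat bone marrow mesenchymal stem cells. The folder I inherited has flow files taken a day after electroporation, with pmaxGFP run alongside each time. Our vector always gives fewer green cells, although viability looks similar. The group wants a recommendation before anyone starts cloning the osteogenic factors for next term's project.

What differs between these plasmids besides the backbone? The reporter does. I am tempted to ignore that, since TurboGFP is a close, nonaggregating relative of the kit's GFP. But that swap alone can lower brightness and percent positive. Weakly expressing cells sink into the autofluorescence and get counted as untransfected. These files therefore cannot tell me whether our backbone is worse.

I need one new construct. I will put our TurboGFP, with its translation start context, into the pmax backbone in place of the original reporter. Ours will be A, the new one B, and untouched pmaxGFP C. All will be monocistronic, so reporter position is already matched.

Then I will electroporate equimolar amounts into the rat cells, adding a sample with nonfluorescent plasmid for gating. I will run the full set on three separate days. Passage, density and reagent can move the numbers twofold, so ratios must be taken within a day.

For both percent positive and intensity, I will split the old comparison as A/C = (A/B) × (B/C). The first factor answers the group's question about the vector. The second tells me what the reporter insert costs us.

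If A and B agree and both fall below C, I will recommend keeping our backbone. If A falls below B, I will look at the promoter and intron before rebuilding anything else.

I also need to see whether the green population runs into the negative peak, since that is when brightness most affects the count. I will make no claim about delivery without a separate uptake measurement, such as plasmid qPCR on isolated nuclei.

Could I skip the cloning and correct the old numbers? No, the evidence is too thin to supply a correction factor, and even the role of aggregation is unproven. I have to measure B/C in these cells.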